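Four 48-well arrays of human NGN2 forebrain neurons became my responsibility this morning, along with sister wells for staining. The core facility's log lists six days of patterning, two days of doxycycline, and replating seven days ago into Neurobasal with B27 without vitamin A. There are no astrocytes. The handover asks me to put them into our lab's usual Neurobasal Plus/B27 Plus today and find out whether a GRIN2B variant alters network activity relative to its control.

A snap verdict that Plus will spoil these forebrain cultures would be mistaken, and withholding it could cost me firing. The posterior shift arises when newly induced NGN2 neurons are replated directly into Plus. HOXA1 rises and TBR1 falls, although the cells go on to spike. My plates were patterned before induction and have already spent seven days in retinoid-free medium. By this stage the change has little effect on gene expression, so I can follow the handover.

1. I will inspect the wells for attachment and even coverage of the electrodes, noting any poor ones before I know their activity.

2. I will copy the facility's log into my records and count all ages from replating, which makes today day seven.

3. I will move both genotypes and their sister wells into Neurobasal Plus/B27 Plus today, with our normal maturation additives. They need no further waiting period.

4. I will exchange half the medium every four to five days, keeping the interval between feeding and recording the same for all plates.

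5. On day fourteen, I will do the routine identity check. Roughly 80% of cells should stain for FOXG1 and for TBR1, and HOXA1 and PRPH should be low. I will not rely on CUX1/2 or BRN2, which unpatterned NGN2 neurons express too.

6. I will begin recording in the third week. Without astrocytes, I expect the first spikes around day 17 and peak firing by about day 40, so early silence will not worry me.

7. I will continue through at least week seven, since stopping at five weeks could miss network bursting. Then I will compare firing and bursts between variant and control at matched ages.

If the markers look as expected, I will describe the neurons as telencephalic, which these checks support more firmly than a specifically cortical label.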